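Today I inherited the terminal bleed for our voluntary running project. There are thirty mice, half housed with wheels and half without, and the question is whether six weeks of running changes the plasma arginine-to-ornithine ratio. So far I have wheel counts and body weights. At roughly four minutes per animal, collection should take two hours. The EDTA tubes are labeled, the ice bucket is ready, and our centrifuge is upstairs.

Arginine can keep disappearing from mouse blood on ice, most likely because arginase converts it to ornithine. Two hours can take it from around 100 µM to less than 20, with ornithine climbing past 150, however cleanly I bleed. If I carry one full rack upstairs, my ratios could mostly reflect waiting time.

So the centrifuge comes downstairs. A colleague will spin each EDTA tube as I hand it over, quick-freeze the plasma for the −80°C freezer, and write down the elapsed time. I'll also request prompt deproteinization at thawing, because plasma has its own arginase.

This effect has only preliminary support, and no safe holding time is established. Before allowing any queue, I would divide blood from several runners and controls, spin half immediately and half after the longest wait, and require a change much smaller than the running effect I'm seeking.

When results arrive, I'll look for individual mice with collapsed arginine, high ornithine and an ordinary total. That pattern would call for checking the handling and probably collecting again, since no single multiplier fixes uneven losses.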